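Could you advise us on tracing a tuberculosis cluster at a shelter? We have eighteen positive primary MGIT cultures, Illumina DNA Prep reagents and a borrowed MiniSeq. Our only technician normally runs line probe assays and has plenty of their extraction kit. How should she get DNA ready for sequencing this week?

Most people would start with CTAB, assuming that your alkaline kit, GenoLyse, denatures DNA and prevents tagmentation. Once purified, however, its extracts can sequence just as well.

Pilot it on inactivated, washed, DNase-treated cells, lysing for ten minutes at 95°C. Precipitate 190 µL of cleared lysate with 19 µL of 3 M sodium acetate and 1 mL of cold ethanol. Wash, dry, redissolve and bead-clean the pellet.

Test each reagent separately, because Xpert buffer fails despite high yields. Screen by a 600 bp mycobacterial PCR, then confirm by sequencing.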